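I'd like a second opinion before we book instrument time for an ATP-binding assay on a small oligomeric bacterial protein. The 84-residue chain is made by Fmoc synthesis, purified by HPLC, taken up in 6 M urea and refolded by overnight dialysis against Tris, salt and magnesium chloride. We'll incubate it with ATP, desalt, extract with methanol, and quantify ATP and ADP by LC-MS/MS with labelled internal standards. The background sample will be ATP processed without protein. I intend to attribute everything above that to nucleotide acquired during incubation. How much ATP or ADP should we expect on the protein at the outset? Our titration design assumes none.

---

Nucleotide found on a protein before an assay normally comes from the cells that made it. Oligomeric bacterial proteins can hold ATP or ADP at subunit interfaces tightly enough to carry it through purification, and a protein-free background would not reveal that contribution.

This chain has never been in a cell. Fmoc synthesis uses protected amino acids and chemical coupling reagents, with no adenine nucleotide at any stage. HPLC purification and dissolution in urea introduce none. The binding sites first form during dialysis, when the available components are Tris, salt, magnesium and departing urea, none of which can generate ATP or ADP. Only accidental contamination could load the protein, and nothing described suggests it.

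After ATP is added, some free nucleotide may pass through desalting, but the protein-free sample estimates that, along with the accompanying ADP from the stock or spontaneous hydrolysis. The protein might preferentially retain trace ADP or hydrolyse some ATP, yet either still represents nucleotide acquired during incubation, and both species are being measured. Bound nucleotide could dissociate during desalting, and incomplete refolding could reduce the number of sites. Both would lower apparent occupancy without creating any initial load. The labelled standards address ion suppression and losses after their addition.

The expected starting amount of both ATP and ADP is zero, with very high confidence. The titration assumption and the attribution of signal above background are sound, so the instrument time can be booked.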